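Someone cataloguing RNA-binding proteins would naturally assume that reproducible enrichment after ultraviolet crosslinking means binding. However, crosslinked complexes bring extra free protein through the extraction, which a separately processed control misses. In general, when a total has an unrecognised contributor, repetition simply reproduces the excess.

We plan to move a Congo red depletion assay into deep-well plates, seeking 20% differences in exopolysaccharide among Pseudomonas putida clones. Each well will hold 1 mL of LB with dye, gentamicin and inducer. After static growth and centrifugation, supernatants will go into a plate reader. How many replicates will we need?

Before counting wells, notice that all vanished dye is credited to one substance. Other losses would enlarge that figure in every replicate.

- Recovered protein matches total dye lost.
- Crosslinked protein matches dye bound to polysaccharide.
- Free protein matches dye that gentamicin can precipitate.
- The separate control matches cell-free wells, where precipitation may differ.

Extra wells could thus give precise but inflated binding, with distorted differences between clones.

Keep gentamicin for the overnights only, resuspend in antibiotic-free LB, and exclude it from all dye-containing wells, including controls. Run a pilot this way, checking that cell-free wells leave no red pellet and that plasmids are retained. Then calculate the replicate number from the variation among independent cultures in that pilot.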